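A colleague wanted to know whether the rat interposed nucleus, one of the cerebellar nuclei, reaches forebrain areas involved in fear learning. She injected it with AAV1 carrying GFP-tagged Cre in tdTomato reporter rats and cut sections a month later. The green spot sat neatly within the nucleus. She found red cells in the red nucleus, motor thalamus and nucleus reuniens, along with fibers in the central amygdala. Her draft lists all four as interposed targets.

The red nucleus and motor thalamus are established targets and can stay. The other two are unresolved, because both receive parabrachial input. Virus can infect parabrachial neurons despite a neat spot, probably by following the superior cerebellar peduncle, which they surround. A trace of Cre then turns their reporter fully on. The evidence is qualitative and comes from mice, but rats share this anatomy, so she should check her own sections.

She should follow the peduncle rostrally and examine the whole ipsilateral parabrachial nucleus, including its external lateral part. Red cells alone settle nothing, since cerebellar axons also end there. She needs to compare their nuclear GFP with the injection core and ventrolateral thalamus at identical settings. Faint nuclei fit transsynaptic transfer, whereas core-like brightness suggests direct infection.

Rats with substantial infection or robust labeling of parabrachial pathways should be dropped. In the rest, she should note whether the two doubtful targets vary with trace infection. Claiming either requires independent confirmation, such as retrograde tracing from that target.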